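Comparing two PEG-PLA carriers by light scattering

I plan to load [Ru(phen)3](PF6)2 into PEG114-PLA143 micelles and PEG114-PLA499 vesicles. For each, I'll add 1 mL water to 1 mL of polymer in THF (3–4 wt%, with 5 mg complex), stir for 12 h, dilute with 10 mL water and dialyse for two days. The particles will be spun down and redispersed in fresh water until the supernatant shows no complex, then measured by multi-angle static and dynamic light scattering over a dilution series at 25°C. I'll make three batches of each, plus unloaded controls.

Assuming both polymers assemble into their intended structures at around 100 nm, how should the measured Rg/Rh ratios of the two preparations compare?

Let's start with what each radius measures. Rg describes where the scattering material sits, while Rh describes the drag on the whole particle. A uniform sphere gives a ratio of 0.775, and an infinitely thin shell gives 1. We then need to ask what else differs between our preparations.

They may retain different amounts of ruthenium complex, so its absorption and luminescence needn't cancel. Emission would add an angle-independent background and lower the apparent Rg. But the complex absorbs around 450 nm and is barely excited by the usual 633 nm laser, while particles this large scatter strongly. Uniform attenuation also leaves the angular dependence unchanged. We would only worry with a blue or possibly green laser, where a laser-line filter and the unloaded controls would settle it.

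The polymers also distribute their mass differently. Hydrated PEG adds drag but relatively little scattering, and it makes up more of the micelle, which can push that ratio below 0.775. Meanwhile, PLA499 makes a substantial vesicle wall. If we take a rough thickness of 15–20 nm, a simple shell gives 0.84–0.87 at an outer radius of 50 nm, or 0.91–0.93 at 100 nm. Its corona lowers those values somewhat, but we still expect it to exceed the micelle.

Finally, spinning and redispersing could leave different amounts of aggregate, which would raise Rg more than Rh. With a gap of only 0.1–0.2, appreciable micelle aggregation could close it. However, these PEG coronas should favour redispersion, and enough aggregate to matter should show up as a broad distribution and an angle-dependent Rh in the planned measurements.

So we expect the vesicles to have the higher Rg/Rh, roughly 0.85–1.0 allowing for ordinary size dispersity, against roughly 0.7–0.8 for the micelles. A vesicle value below 1 is consistent with a thick wall, and loading should leave the ordering intact.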